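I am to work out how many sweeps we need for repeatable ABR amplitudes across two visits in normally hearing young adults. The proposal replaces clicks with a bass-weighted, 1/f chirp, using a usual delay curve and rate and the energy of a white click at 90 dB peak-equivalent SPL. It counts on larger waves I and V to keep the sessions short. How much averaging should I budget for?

An ABR adds up responses from many cochlear regions, and a chirp can change their sizes as well as their timing. At our level, a 1/f chirp trims basal responses by up to a third relative to its matched click. Its roughly 40% increase in the lowest band is one that a white chirp also provides, without that sacrifice. My bet is that the loud bass stirs the base too, out of time with the treble, though I wouldn't rule out adaptation or suppression.

That undermines the proposed saving. Averaging noise falls with the square root of the sweep count, so the sweeps needed for a given signal-to-noise ratio scale as 1/amplitude². With 1/f, I would be budgeting on a wave-I gain that is small or absent and a much reduced wave-V gain. White substantially enlarges V and helps I somewhat.

I will switch the proposal to a white chirp, pilot it alongside a click of equal spectrum and energy at both visits, and set the sweep count from the recorded amplitudes and noise of the weaker wave.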